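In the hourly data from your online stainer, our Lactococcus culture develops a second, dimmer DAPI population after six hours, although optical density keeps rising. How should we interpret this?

My best bet is that the dimmer cells contain less DNA because growth is starting to slow. As lactic acid accumulates, cells can keep dividing while starting fewer rounds of replication, so OD still rises. Lactococcus also forms pairs and chains, and their separation similarly lowers the DNA per event. I can't see your plots, but a distinct peak at about half the original intensity would fit either explanation. Check whether the slope of log OD falls around six hours, and whether chains shorten under the microscope. If so, report the change as part of the culture's development.

The next candidate is understaining, because a fixed dilution delivers more cells and more acidic medium to the same amount of DAPI each hour. That usually shifts or smears the whole distribution, although uneven dye uptake can split it. The remedy is greater dilution in neutral buffer, or a wash before staining. Less likely are damaged cells losing DNA while the rest grow, which would tend to give a dim tail and more debris. Propidium iodide on an unfixed sample would help check that.

The quickest way to separate these is to split a seven-hour sample. Run one part online as usual and another diluted tenfold. Fix, wash and stain a third by hand at the cell density of an early time point, and measure it before and after gentle sonication. If dilution or hand staining removes the dim population, adjust the online preparation. If sonication moves bright events into the dim peak, you are seeing chain length. If both peaks persist in a suspension of single cells, different DNA content is the best explanation.

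If only hand staining removes it, also check the wash between samples. FlowClean at 10% or neat can distort DAPI patterns, probably through leftover droplets, though I'd expect that to show before six hours. If you use it that strong, try 1% in ultrapure water with two water rinses and see whether the dim population goes.

Meanwhile, include both populations in your counts, provided they are clear of the blank, and log pH on the next run. If the dim population has unfamiliar scatter or morphology, streak the culture and run sterile medium through the sampling line to check for contamination.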